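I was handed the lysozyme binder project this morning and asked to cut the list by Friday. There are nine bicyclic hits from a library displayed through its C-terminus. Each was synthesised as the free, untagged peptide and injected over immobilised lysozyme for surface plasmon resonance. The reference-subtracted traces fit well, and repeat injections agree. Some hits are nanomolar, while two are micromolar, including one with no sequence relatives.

Could I be throwing away something good with that lone weak hit? I would worry if its affinity came from a single fluorescent conjugate, since dye can spoil binding even on the end that once carried phage. But these peptides went over the chip untagged. There is no dye to interfere, and ordering versions labelled at each end would add nothing to the ranking.

I will sort by the fitted Kd values, advance the tightest and drop both micromolar hits. Multivalent display can carry weak binders through selection, so their presence is unsurprising.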